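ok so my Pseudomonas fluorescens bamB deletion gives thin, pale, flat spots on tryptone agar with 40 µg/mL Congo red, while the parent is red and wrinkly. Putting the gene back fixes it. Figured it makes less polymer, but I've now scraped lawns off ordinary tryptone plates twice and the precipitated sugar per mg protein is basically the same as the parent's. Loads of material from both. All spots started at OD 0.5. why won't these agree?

Thin growth on dye but loads without it makes me suspect Congo red is inhibiting your mutant. Losing BamB weakens the outer membrane, and staining concentrations can be toxic to envelope mutants, leaving less material to stain even with normal polymer production. Putting the gene back would fix either defect.

Sensitivity varies by species, so check first. Plate tenfold dilutions of parent, mutant and complement with and without dye, in triplicate. Divide CFU/mL with dye by CFU/mL without, and note colony size. Also stain on separate calcofluor white and trypan blue plates (start at 50 and 20 µg/mL), checking that growth is comparable and a polymer-negative control stains poorly. If only the mutant plates poorly on Congo red and the other stains look normal, report dye sensitivity with no detectable polymer defect.

If growth is unaffected or the other stains are weak too, consider these, in order:

- Background sugar is hiding the difference. LPS and other glycans precipitate too, and a bamB mutant may shed extra. Run a parent-derived strain lacking the matrix polymer through the same prep. If it also gives loads, the assay can't see what you care about. A KDO assay will flag LPS.
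- The lawns aren't making the matrix. Lawns and spots differ in nutrients, oxygen and often age, so you may be comparing two baseline levels. Harvest spots grown on the same base without dye, at the same temperature, once the parent wrinkles.
- You're discarding the polymer. Cellulose and PNAG-type material can stay with the cells during the clearing spin, so test the pellet as well. PNAG also barely registers in phenol-sulfuric acid or anthrone assays and needs a hexosamine assay or antibody blot.
- The mutant makes a normal amount but doesn't export or anchor it properly. That's plausible because BamB helps assemble outer membrane barrels, including polymer and adhesin export channels. Comparing cell-bound and released polymer would help show this.

To separate these, grow spots and lawns of all three strains side by side without dye. Suspend each, uncleared, in 40 µg/mL Congo red for an hour or two, spin, and measure dye loss at 490 nm against a cell-free blank. Normalize to total cell protein, since clumps spoil OD and equal inocula don't guarantee equal final biomass.

A difference only in spots implicates growth conditions. A difference in both points to your extraction or sugar assay, or to anchoring, though Congo red also binds proteins. No difference suggests the mutant looks pale mainly because it's thin. If it's still unclear, measure your strain's specific polymer, for example by cellulase-released glucose if it makes cellulose, as SBW25 does.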